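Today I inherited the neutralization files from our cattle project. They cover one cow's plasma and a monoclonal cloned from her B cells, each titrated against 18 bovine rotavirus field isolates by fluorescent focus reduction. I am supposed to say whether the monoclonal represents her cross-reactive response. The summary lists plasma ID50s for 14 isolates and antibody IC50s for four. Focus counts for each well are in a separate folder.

I need those counts first, because curves flattening below 50% would make a matching antibody look narrow. I'll fit inhibition as T/[1 + (m/c)^h], with free plateau T, midpoint m, concentration c and slope h. If several plateau low, I'll score every isolate by absolute IC20 = m × [20/(T − 20)]^(1/h), requiring T above 20 and reproducible, dose-dependent crossings within range. That cutoff is provisional here, so irrelevant antibody must stay negative and weak antibodies narrow. Matching plasma calls and a strongly negative Spearman correlation with ID50 would then support a shared specificity.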